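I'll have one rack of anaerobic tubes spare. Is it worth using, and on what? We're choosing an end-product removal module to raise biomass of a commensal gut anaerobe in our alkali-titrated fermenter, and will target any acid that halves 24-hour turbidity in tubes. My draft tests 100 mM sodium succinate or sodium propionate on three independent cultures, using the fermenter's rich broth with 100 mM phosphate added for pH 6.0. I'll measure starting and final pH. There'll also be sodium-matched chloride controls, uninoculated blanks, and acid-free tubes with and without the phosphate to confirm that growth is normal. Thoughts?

The sodium arriving with each acid adds osmotic stress, but your chloride controls cover that, provided succinate is matched at nearly two sodiums per molecule. The blanks will reveal cloudiness from precipitated broth components, and the pH readings will expose drift, which matters because phosphate buffers rather weakly at 6.0. I am taking that to be your fermenter's set point, since pH governs how much acid is protonated and able to enter the cells.

That leaves the phosphate itself, which the fermenter does without because it has alkali titration. At 100 mM it brings a substantial salt load, ties up magnesium, calcium and iron, and is taken up by the cells. Your acid-free tubes with and without it will show whether they tolerate all that when otherwise comfortable. They cannot show whether it changes their tolerance of an acid. Cells with just enough available metal, or just enough spare energy for ion balance, could grow normally until succinate or propionate adds a second burden. The chloride tubes would miss this too, since chloride does not impose the same burden.

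Every tube containing a test acid also contains the phosphate, so a halving of turbidity could belong to the combination. That is only a risk, but the consequence would be a removal module built for an acid that is harmless in your fermenter. More replicates or doses in the same buffer would not reveal it. Simply omitting the buffer would let pH wander and confuse the comparison, whereas MES buffers well at 6.0 and binds metals only weakly.

So yes, use the rack. Repeat both acids, their chloride controls, the acid-free tubes and blanks with about 50 mM MES replacing the added phosphate, using the same three cultures on the same day and the same pH readings. If an acid halves turbidity in both buffers at comparable pH, target it. If it does so only in phosphate, do not build a module on that result, and let the MES tubes guide your choice.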